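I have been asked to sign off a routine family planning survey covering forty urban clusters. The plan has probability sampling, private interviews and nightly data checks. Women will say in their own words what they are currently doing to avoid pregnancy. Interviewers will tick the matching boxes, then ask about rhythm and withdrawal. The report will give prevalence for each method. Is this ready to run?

For most of those boxes, a blank will mean only that she didn't bring it up. Reading silence as "no" undercounts anything that people don't think the question covers.

An old implant, or emergency contraception taken once, may not feel like something she is "currently doing". Whatever the true reason, our modern figures could be low, and nightly checks would see perfectly valid forms.

It isn't ready. Asking by name can recover substantial modern use, sometimes doubling reports of implants and injectables. Modern gains can match traditional ones even when all methods are counted, and generally exceed them when only a woman's most effective method counts.

I will replace "currently" with "in the past month", and add a short description and question for every unticked method, put to all women. Prompted answers get their own column, and we will report both counting rules. Since the evidence from other surveys is mixed, I will sign after a local pilot has compared the two columns, method by method and site by site.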